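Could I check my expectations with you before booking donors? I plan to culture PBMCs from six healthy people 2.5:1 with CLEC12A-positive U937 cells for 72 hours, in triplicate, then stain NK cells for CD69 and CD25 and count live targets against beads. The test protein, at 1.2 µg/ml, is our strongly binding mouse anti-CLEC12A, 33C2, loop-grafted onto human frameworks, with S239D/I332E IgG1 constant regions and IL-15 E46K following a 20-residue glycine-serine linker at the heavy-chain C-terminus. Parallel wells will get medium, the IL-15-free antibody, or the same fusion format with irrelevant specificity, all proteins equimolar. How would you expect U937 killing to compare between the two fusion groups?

The control fusion deserves a look first, because U937 cells carry CD64 and CD32. They can capture either protein through its Fc and display IL-15 to NK cells regardless of specificity, and the enhanced Fc can also hold IL-15 on NK cells through CD16. E46K weakens IL-15 receptor alpha binding but leaves beta/gamma signalling possible, so the control may not be inert. To erase the difference, however, this would have to match antibody-directed killing. That is unlikely, since an Fc held by a U937 receptor cannot also engage CD16, whereas CLEC12A-bound protein presents both Fc and IL-15.

Loop grafting can also cost affinity. Your dose is roughly 7 nM, so a modest loss would still leave useful occupancy, particularly with bivalent binding and an enhanced Fc. A severe loss is less likely, and an Fc-blocked U937 stain with both fusions would exclude it before you book donors.

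I would expect clearly fewer live U937 cells with the CLEC12A fusion than with the irrelevant fusion, along with more NK-cell CD69 and CD25. The margin will vary by donor, since 2.5 PBMCs supply only roughly 0.1 to 0.4 NK cells per target. The irrelevant fusion may give some killing above medium, but should remain well behind.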